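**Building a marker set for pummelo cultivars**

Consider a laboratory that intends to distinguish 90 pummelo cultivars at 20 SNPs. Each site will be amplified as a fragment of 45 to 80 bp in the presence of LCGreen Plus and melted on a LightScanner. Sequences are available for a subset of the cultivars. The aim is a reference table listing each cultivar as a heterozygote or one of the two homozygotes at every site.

The most useful precaution comes before any PCR. Align the cultivar sequences and reject primers that cover a known variant at any position. The familiar rule of protecting the 3' end is insufficient: a heterozygote that is also heterozygous beneath a primer's 5' end can produce a distorted curve that resists classification. How often this happens is unsettled, so prepare surplus markers.

Next, survey about two dozen diverse cultivars in both normalised and derivative views. When an assay shows several heterozygote shapes, suspend those calls and repeat the atypical samples with three controls, namely a normal heterozygote and each homozygote. An anomaly that disappears needs no redesign. Apply the same rule to shapes that emerge later.

Confirm every retained assay by sequencing members of all its curve groups, including the apparent homozygotes, from primers outside the amplicon.

An assay enters the reference table when it has one clear heterozygote shape and agrees with sequencing. If an extra shape persists, substitute another marker, or type that site by sequencing.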